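A honeybee trained on an odour blend may extend its proboscis to every component, however unevenly it learnt them. Differences emerge when the odours are presented about tenfold below the weakest training concentration, probably because strong odours elicit the response even from faint memories.

A platelet whose myosin motors are mildly inhibited pulls much less strongly on its support, yet spreads into a normal shape, probably because shaping the cell takes little motor activity. In each case, the visible outcome seems to be complete long before the process behind it is.

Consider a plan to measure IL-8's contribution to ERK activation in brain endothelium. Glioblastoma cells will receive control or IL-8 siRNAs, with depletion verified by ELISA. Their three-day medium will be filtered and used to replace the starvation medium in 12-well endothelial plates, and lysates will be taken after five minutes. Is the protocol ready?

This design also reads a limited response under abundant input. The medium resembles the concentrated odour, knockdown resembles partial motor inhibition, and phospho-ERK is the outcome that may not budge. Residual IL-8 and redundant factors probably saturate it, making IL-8 appear dispensable. For illustration, let response equal C/(C + EC50), where C is ligand concentration. Starting at 100 times the EC50, a 90% knockdown moves the response only from 99% to 91%. After twentyfold dilution, it moves from 83% to 33%.

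The protocol therefore needs a preliminary titration. Dilute control medium serially until phospho-ERK falls, and select a point just under the plateau. Compare both media at that dilution, beginning near 1:20 (50 µL in 950 µL of serum-free medium), and report it alongside any undiluted result.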